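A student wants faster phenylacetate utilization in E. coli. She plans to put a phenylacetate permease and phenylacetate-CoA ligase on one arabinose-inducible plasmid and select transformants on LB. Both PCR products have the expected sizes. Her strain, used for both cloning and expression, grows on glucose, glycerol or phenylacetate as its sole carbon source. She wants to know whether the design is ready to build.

**1. When can a permease and CoA ligase be hard to clone together?**

Leaky expression and trace acids in rich medium can apparently trap CoA in a thioester that the host cannot consume. Adding a consuming enzyme can then rescue cloning.

**2. Does that describe her strain?**

It does not. Growth on phenylacetate proceeds through phenylacetyl-CoA, so her host already has a route that consumes the thioester and returns CoA.

**3. What should she do?**

She should assemble the two genes as planned, select on LB without arabinose, and sequence a few clones.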